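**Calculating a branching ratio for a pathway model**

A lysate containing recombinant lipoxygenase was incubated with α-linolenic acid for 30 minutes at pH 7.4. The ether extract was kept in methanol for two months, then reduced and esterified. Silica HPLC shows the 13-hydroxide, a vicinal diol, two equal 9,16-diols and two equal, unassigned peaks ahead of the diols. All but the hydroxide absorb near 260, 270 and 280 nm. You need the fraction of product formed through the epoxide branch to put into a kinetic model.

**Likely cause of the extra peaks.** They are probably epoxide that reacted with the storage solvent, so a ratio based on diols alone will be too low. Although leukotriene A4 hydrolyzes in seconds, some 15,16-epoxytriene apparently lasts through incubation and extraction. Methanol slowly converts it into equal amounts of two 9-methoxy-16-hydroxy diastereomers.

**Remedy.**

1. Collect the unknowns and diols separately from silica, using 0.7% isopropanol in hexane at 210 nm followed by 5% at 270 nm.
2. Run GC/MS on their trimethylsilyl ethers, since UV cannot distinguish them. Silylated methyl esters have a mass of 410 for methoxy adducts and 468 for diols.
3. Hydrogenate a portion and repeat. The predicted C9 fragment is m/z 201 for adducts and 259 for 9,16-diols.
4. Convert peak areas to molar amounts, allowing for the different responses of dienes and trienes.
5. Calculate the epoxide fraction as (methoxy adducts + hydrolysis diols) / total products. Label the adducts as solvent artifacts, and give them no enzymatic branch of their own in the model.

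**Confirmation.** Repeat the incubation, extract with minimal acid, remove water and evaporate without heat. Analyze some immediately and put some in methanol. Keep the rest in about 1 mL of dry acetonitrile at −80°C under argon, in amber glass with a PTFE-lined cap. Keep methanol contact short during derivatization. A pair that grows only in the methanol portion indicates that epoxide survived extraction.

**Cautions.** Double dioxygenation followed by reduction also yields 9,16-diols, which would inflate the numerator. The epoxide's survival is inferred from products in a single enzyme system, and its methanolysis rate is unknown, so storage time cannot supply a correction factor. Acetonitrile storage is untested and should be checked against the fresh portion.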